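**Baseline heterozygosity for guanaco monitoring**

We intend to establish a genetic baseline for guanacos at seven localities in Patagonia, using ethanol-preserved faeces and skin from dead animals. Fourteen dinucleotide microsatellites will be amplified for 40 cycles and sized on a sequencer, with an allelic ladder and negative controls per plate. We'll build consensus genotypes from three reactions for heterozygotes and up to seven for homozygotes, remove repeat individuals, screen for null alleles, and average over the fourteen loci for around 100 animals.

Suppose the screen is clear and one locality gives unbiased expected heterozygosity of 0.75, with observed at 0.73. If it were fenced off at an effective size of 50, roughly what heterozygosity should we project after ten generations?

I need a trustworthy starting value and a rate of loss. My first concern is whether some markers depart from Hardy-Weinberg proportions because of genotyping problems, since faecal DNA is prone to allelic dropout and dinucleotide stutter can create false heterozygotes. Here, though, observed and expected heterozygosity differ by just 0.02, an inbreeding coefficient of about 0.03. That is well within sampling noise for roughly fourteen animals per locality. Opposing errors could hide in an average, but the repeated reactions and clear null allele screen make that unlikely. Even one locus wrong by 0.2 would shift the mean by only about 0.014, so I see no reason to discard markers.

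Next I wonder whether mutation could offset drift, given how quickly microsatellites mutate. At a rough rate of 0.0001 to 0.001 per generation, it would restore at most about 0.005 over ten generations. Drift removes 1/(2 × 50), or 1%, of the remaining heterozygosity each generation, so it clearly dominates. Because 50 is already the effective size, I don't need a further correction for territorial males or unequal breeding success, and I take the fence to exclude immigrants.

I would start from the unbiased expected value, since that is the quantity the drift equation describes. This gives 0.75 × (1 − 1/100)^10, or 0.75 × 0.904, which is 0.678.

I would therefore project an expected heterozygosity of about 0.68 after ten generations, a loss of roughly 10% of the baseline. The realised fourteen-locus average could fall a few hundredths to either side through chance drift and sampling.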